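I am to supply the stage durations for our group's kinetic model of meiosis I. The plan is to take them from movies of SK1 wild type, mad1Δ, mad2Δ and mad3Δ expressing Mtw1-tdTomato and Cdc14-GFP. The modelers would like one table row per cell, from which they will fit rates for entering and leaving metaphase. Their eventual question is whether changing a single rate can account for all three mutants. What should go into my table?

Their fit will inherit my stage definitions. SK1 mad1Δ and mad2Δ often release Cdc14 before kinetochores split, so treating release as anaphase would give them negative metaphase durations. Both also go slowly from reclustering to splitting, which their shorter time to release hides. Wild type and mad3Δ do neither. I'll give reclustering to splitting its own column for the entry rate, and list release minus splitting with its sign. For the exit rate, I'll request Rec8-GFP sister strains and time splitting to bulk Rec8 loss in mad2Δ. I'll add mad1Δ once its Rec8 loss demonstrably follows splitting and matches poleward kinetochore movement.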